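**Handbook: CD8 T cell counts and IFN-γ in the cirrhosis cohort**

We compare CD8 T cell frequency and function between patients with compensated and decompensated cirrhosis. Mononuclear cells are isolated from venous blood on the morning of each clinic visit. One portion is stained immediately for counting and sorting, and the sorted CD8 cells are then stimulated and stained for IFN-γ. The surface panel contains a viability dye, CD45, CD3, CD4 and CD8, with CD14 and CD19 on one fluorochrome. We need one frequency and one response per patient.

Most people would start by discarding everything in the shared CD14/CD19 channel, and that is the right choice here.

A CD14 dump causes trouble in liver, liver tumours and ascites. Some genuine CD8 T cells there carry CD14, apparently acquired from myeloid cells, and removing them can lower both counts and cytokine responses. These patients have liver disease, but the cells come from blood, where very few CD8 T cells carry CD14. They are also gated before any culture that might let them acquire it. Use the existing panel.

1. Block Fc receptors before staining, to limit nonspecific antibody binding.
2. Gate lymphocytes by forward and side scatter, which removes debris and most monocytes.
3. Select strict singlets, so that attached cells are not counted as one event.
4. Keep live CD45-positive cells, because dead cells bind antibodies indiscriminately.
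5. Exclude the CD14/CD19-positive events to remove remaining monocytes and B cells.
6. Select CD3-positive cells, then CD8-positive, CD4-negative cells. Report these as a percentage of CD3-positive cells, so that every patient has the same denominator.
7. Sort this population and divide it between stimulated and unstimulated wells. The unstimulated well gives each patient's background.
8. Stain for IFN-γ and report both values and their difference, so that readers can distinguish background from induced production.
9. Apply the same gates to both patient groups, to avoid creating a difference during analysis.

Revisit this entry if the project begins collecting biopsies or ascitic fluid. Laboratories disagree about how common CD14-bearing T cells are in tissue, so check the new material with CD14 in a separate channel before reusing the dump. The present samples need no extra channel or correction.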